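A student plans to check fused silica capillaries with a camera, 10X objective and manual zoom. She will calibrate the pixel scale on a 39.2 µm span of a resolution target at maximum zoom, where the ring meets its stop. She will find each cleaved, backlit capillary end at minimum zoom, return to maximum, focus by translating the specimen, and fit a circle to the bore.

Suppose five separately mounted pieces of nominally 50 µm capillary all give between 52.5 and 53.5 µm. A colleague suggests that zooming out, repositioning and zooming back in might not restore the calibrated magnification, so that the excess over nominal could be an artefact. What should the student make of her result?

The bore's image passes through the objective and zoom onto the camera, where a fitted circle is converted to micrometres. Zooming out serves only to find the specimen. Returning to the mechanical stop restores the lens positions, and focusing by translation puts each end in the plane that the target occupied. Explaining 53 µm would require a 6% magnification error, whereas play at a stop should contribute well under 1%. Erratic return would also scatter the results, yet five mountings agree within about 1%.

A constant error could survive that agreement, entering either at calibration or at the fitted edge. However, the 39.2 µm span would have to be misread by over 2 µm, or the bore edge misplaced by 1.5 µm all round. With sharp images, errors of roughly half a micrometre are more likely. They limit absolute accuracy but are unlikely to explain the whole excess.

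The student should conclude that these bores really are about 53 µm, with a rough uncertainty of 1 µm, and use that value. A few micrometres above nominal is plausible manufacturing variation, especially for pieces from one spool. Reimaging the target after one zoom cycle would readily demonstrate the repeatability to her colleague.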